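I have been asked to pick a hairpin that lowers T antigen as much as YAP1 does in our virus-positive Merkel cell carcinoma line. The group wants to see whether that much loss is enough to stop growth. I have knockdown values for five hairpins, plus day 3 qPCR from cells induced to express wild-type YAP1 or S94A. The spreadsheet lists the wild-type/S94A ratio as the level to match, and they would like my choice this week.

This ratio arises from two responses: wild-type lowers T antigen, and S94A can raise it. A halving divided by a hypothetical 1.5-fold rise would have me choose 67 percent knockdown when I need 50, overstating what the loss explains. That rise is documented in few lines, so I must measure ours. I will run both constructs beside same-vector inducible GFP, calculate L = log2(induced/uninduced) for each, and subtract L(GFP) from each construct separately. The hairpin should leave a fraction equal to 2 raised to the corrected wild-type value.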